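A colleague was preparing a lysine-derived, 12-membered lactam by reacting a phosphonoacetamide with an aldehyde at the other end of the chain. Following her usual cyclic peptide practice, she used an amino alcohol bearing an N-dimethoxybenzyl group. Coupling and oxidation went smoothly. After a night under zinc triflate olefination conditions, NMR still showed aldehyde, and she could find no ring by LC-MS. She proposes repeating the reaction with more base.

The precursor deserves attention before the base does. Her dimethoxybenzyl (Dmb) group occupies the nitrogen attached to the aldehyde's α-carbon. Whatever folding it provides, its bulk probably blocks the approaching phosphonate anion, and extra base would not relieve that.

She should move Dmb to the lysine ε-nitrogen, where it usually allows most of the material to cyclize. That means starting from Nα-Cbz-lysine and treating it overnight with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C. Acylation with 2 equivalents of diethylphosphonoacetyl imidazolide follows, then PyAOP coupling of the plain amino alcohol. Simply omitting Dmb would probably restore only a modest yield.

After periodinane oxidation, she should deliver the aldehyde over two hours into THF containing zinc triflate (2.2 equivalents), TMEDA (1.2) and triethylamine (4), and leave it overnight at about 5 mM.

The steric explanation is an inference, and direct evidence on placement is sparse. Running her leftover precursor alongside the new one would check the diagnosis. Success means aldehyde loss, the monomer's mass and vinyl protons coupled at about 15 Hz.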